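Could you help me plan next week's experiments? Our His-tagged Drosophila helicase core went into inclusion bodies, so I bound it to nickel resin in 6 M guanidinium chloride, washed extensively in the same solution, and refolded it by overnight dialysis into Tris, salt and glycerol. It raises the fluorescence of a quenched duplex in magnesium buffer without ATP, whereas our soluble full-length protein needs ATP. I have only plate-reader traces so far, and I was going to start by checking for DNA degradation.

Nucleotide can accompany a helicase core through purification when the folded protein keeps hold of it. For a natively purified core, that would justify comparing A260/A280 between constructs, dialyzing longer and repeating the ATP test before anything else. Yours was unfolded and thoroughly washed in guanidinium, then refolded without nucleotide. Anything in its ATP pocket left in the washes, so start with degradation as you intended.

1. Take a time course without ATP and resolve it on a urea gel next to a buffer-only reaction. Shorter fragments reveal cleavage, which can free a fluorophore from its quencher without any unwinding.

2. If you see cleavage, run the preparation over a size-exclusion column and assay the fractions. Activity that separates from the core indicates a contaminant.

3. If the DNA is uncut, look for separated strands on a native gel across a range of protein concentrations, and measure single-strand binding. Opening that tracks binding suggests passive melting.

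4. Check the refolded stock for aggregates, which can disturb optical readings, before interpreting any rates.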